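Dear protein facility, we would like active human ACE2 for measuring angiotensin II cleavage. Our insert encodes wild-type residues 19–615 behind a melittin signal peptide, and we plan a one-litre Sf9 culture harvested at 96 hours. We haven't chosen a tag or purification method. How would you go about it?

Whenever an enzyme is left for days with a possible substrate, we ask what will remain, because conversion doesn't pause for us. Arginine vanishes from mouse blood even on ice, probably because arginase keeps turning it into ornithine.

The concern with ACE2 is its own C-terminal tag. The full ectodomain, residues 19–740, probably digests that tag during culture and so purifies poorly. It calls for the pocket-blocking mutation T371W, giving about 10 mg/L, or for EDTA if activity matters, giving 1 mg/L or less.

Your insert, however, stops at 615. That catalytic domain is known to purify with a C-terminal tag, and it contains the activity you need. We'll use our standard C-terminal His10 vector, keeping the wild-type sequence and ordinary medium. We'll load filtered supernatant onto nickel, wash with 20 mM imidazole, and elute at 300 mM.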